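Where does the error go when a calculation holds the wrong thing constant?

Ecologists measuring ammonia oxidation often treat the isotope-labelled share of ammonium as unchanging. Microbes dilute it with unlabelled ammonium, so the rate reads low. A treatment can then seem inhibitory, probably because it increases the dilution.

Biologists estimating growth sometimes freeze a roughly built cell family tree and fit only its branch lengths. Growth can come out far too fast, possibly because misplaced cells force divisions early. In both cases, the assumption's error surfaces in the result.

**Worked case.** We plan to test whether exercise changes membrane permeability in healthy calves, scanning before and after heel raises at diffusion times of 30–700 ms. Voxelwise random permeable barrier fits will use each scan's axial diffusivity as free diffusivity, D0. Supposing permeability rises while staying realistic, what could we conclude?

Like the labelled share and the tree, D0 is imposed. Axial diffusivity probably overstates it, which in this model lowers diameter and raises permeability. If exercise widens that gap, unchanged membranes will seem leakier. Realistic values are no reassurance, because random parameters produce them too.

We could not conclude that the membranes had changed. Calibrate D0 with free, three-parameter fits to region-averaged radial diffusivity, separately before and after exercise. At rest, expect about 0.9 times axial diffusivity. Then constrain the membrane time scale τ around the regional estimates, typically 350–750 ms. With D0 at 1.6 µm²/ms, those bounds alone confine permeability to 23–34 µm/s, so drop it as a physiological endpoint and compare diameters.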